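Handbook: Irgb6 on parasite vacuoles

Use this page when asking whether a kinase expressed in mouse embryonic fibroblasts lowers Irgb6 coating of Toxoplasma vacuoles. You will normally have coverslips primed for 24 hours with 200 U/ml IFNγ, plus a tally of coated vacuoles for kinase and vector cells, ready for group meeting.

Before presenting matching tallies as a negative:

1. Prime vector cells with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, because routine priming can conceal inhibition.
2. Repeat the comparison where coating is still climbing, including the weakest dependable dose, perhaps 0.3 U/ml. Modest inhibition should show best there. Retain 200 U/ml for reference.
3. Choose 20–40 vacuoles per condition by phase contrast, so dim ones are included.
4. Compare their Irgb6 intensities, minus background, at fixed, unsaturated exposure. A vacuole stripped of most of its coat still enters a tally as positive.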